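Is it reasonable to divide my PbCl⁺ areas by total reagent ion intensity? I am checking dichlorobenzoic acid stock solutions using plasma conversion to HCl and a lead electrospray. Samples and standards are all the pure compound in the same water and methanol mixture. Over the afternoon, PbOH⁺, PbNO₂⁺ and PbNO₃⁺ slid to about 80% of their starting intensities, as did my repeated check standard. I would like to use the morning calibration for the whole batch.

Yes, that is reasonable for this batch. The ratio misleads when a matrix acid converts the reagent ions into other ions that still react. With a chloride-selective metal such as lead, recognizable from its aqueous formation constants, phosphate can deplete the reagent ions about three times as much as the chlorine signal, probably because PbH₂PO₄⁺ also ionizes HCl.

Your solutions contain only the pure compound and a shared solvent, so there is no phosphate or other added matrix to do this. Your check standard also fell in step with the reagent ions. This is ordinary drift, perhaps in the spray or ion transmission.

For each injection, calculate f as the summed reagent intensity divided by its value during calibration. Divide the blank-subtracted PbCl⁺ area by f, and read the concentration from the morning curve. At f = 0.80, this multiplies the area by 1.25, whereas an uncorrected result would be a fifth too low. Process the check standards identically, confirm that they meet your normal acceptance limits, and report the stocks.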